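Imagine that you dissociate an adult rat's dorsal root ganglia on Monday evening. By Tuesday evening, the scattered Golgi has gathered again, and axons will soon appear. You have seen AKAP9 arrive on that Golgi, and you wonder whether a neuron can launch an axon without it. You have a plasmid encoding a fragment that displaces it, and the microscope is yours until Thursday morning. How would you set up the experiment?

Choose a tool that the neurons can live with until Thursday. The fragment is fine for Tuesday's staining or a brief comet movie on Wednesday morning. Over longer periods it reduces viability, and dying cells would give you exactly the missing axons you hoped to see.

For the long film, knock out AKAP9. You might expect CRISPR to be too slow, but in these neurons it lowers the protein by 48 hours and blocks initiation in most cells through 64.

Before plating, nucleofect membrane GFP and BFP-marked Cas9 with your guide, at 0.5–1 µg each. Run a non-targeting guide alongside, and change the medium after two hours. Film every 10–20 minutes from 24 to 64 hours. Scoring blind, divide the neurons that initiate by those that were viable and initially axonless, rat by rat. Count deaths separately and check that survival matches controls.

The depletion evidence is thin, so stain sister dishes at 48 hours. Finally, knockout affects the whole cell, so you still need short fragment experiments to implicate the Golgi pool.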